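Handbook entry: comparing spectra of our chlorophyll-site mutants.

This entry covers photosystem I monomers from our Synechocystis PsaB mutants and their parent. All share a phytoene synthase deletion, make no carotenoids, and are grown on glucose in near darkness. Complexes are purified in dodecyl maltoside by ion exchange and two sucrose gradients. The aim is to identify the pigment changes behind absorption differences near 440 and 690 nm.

Use ordinary subtraction on the bands you already have. In strains that make carotenoids, unequal amounts of loose carotenoid can survive two gradients and imitate a mutation effect at 350–520 nm. Those samples need another gentle gradient, with differences compared before and after. These strains have no carotenoid to carry over, so that test would spend time and material on an absent cause.

1. Take the monomer band from both mutant and parent, and check their subunits on a gel. A difference in assembly could alter the spectrum independently of the chlorophyll site.

2. Prepare blanks with the same buffer, detergent and sucrose as each sample. This keeps solvent differences out of a small signal.

3. Adjust each sample to an absorbance near 0.8 at 680 nm and scan from 350 to 800 nm with identical settings. Similar concentrations keep the instrument response comparable.

4. Correct the baseline and integrate over 550–750 nm to obtain Q. An uncorrected offset would distort this area and hence the entire scaled curve.

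5. Calculate S(λ) = N × A(λ)/Q, where N is the chlorophyll count per monomer. This puts the samples on a common basis. Use equal counts for a pure shift. Gaining or losing one chlorophyll changes the scale by about 1%.

6. Subtract parent from mutant. Adjacent positive and negative lobes suggest a shifted band, while a mainly negative band suggests lost absorption. Remember that the net red area depends on the counts you chose.

7. Compare the result with differences between independent parent preparations. Only features larger than that variation are candidates for mutation effects.

8. Interpret the 440 nm feature together with the red one. Chlorophyll a absorbs in both regions, so a change at one site can account for both.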